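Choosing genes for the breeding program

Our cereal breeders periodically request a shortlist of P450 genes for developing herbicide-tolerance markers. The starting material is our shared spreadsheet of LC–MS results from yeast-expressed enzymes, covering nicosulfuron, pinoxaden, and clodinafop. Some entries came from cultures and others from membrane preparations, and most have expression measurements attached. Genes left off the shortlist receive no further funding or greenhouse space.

1. Before dropping a gene, look for a positive control using the same herbicide and format. Both formats can overlook active enzymes, regardless of expression.
2. Repeat culture-based nicosulfuron negatives using microsomes, NADPH, and a CYP81A9 control, because intact yeast can conceal this reaction.
3. Send unvalidated microsomal negatives for 24-hour culture feeding, comparing supernatants with empty-vector controls by LC–MS. Pinoxaden and clodinafop oxidation may emerge only there.
4. Shortlist confirmed oxidizers and label unvalidated blanks as unresolved, so that an assay limitation does not eliminate a useful gene.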